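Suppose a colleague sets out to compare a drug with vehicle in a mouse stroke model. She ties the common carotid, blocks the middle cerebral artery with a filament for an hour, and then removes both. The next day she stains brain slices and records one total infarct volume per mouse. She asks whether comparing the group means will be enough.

Totals can mislead here. In young male C57BL/6 mice from Charles River, even temporary carotid closure can add a posterior cerebral artery infarct that roughly doubles the lesion. Her mice may share that risk, although findings vary between labs. She should have about 20 brains scored blind for hippocampal and thalamic infarcts. If any appear, she should pilot an open common carotid with a 1.5 mm filament coating, temporarily tying the pterygopalatine artery to keep ischemia deep. She should switch if those infarcts become rarer and cortical flow still drops by over 80%.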